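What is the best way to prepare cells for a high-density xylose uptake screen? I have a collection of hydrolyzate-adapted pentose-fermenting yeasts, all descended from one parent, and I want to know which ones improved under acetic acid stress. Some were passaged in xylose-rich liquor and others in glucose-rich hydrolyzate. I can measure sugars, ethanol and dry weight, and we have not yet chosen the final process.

The customary choice is to grow everything on xylose so that uptake starts without a lag, but a shorter lag may be the very improvement you are looking for. A strain that moves readily from glucose to xylose in acid can look mediocre when pre-induced and come first when grown on glucose. Other strains can show the opposite pattern.

Give each strain and the parent two precultures differing only in sugar, at 50 g/L. Don't assign the sugar by passage history, which is an unreliable guide. Harvest at equivalent stages before depletion, wash without sugar, and inoculate promptly at an optical density of 40–50. Use 60–75 g/L xylose with 0, 5, 10 and 15 g/L acid at equal pH and aeration.

Divide xylose consumed by elapsed time and by mean biomass, counting from inoculation to a common endpoint before exhaustion. Reversals are not well established, so test the strain × preculture interaction before merging results.

Keep both rankings. The glucose-grown one suits a process where glucose is consumed first, while the xylose-grown one suits induced cells entering low-glucose liquor.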